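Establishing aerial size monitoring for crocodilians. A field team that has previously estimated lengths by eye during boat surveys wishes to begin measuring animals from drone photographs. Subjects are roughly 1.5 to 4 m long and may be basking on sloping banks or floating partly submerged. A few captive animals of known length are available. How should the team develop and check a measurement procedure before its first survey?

I would build the procedure around two measurements: total length when the whole animal is visible, and head length, converted to total length, when it is not. Floating crocodilians usually let the body and tail hang, so the head will often be all that is usable.

Start with a rigid 3 m pole marked with a 30 cm section. Shoot stills straight down from 20, 30 and 40 m at 1/1000 s or faster, keeping the target central, and use these to calibrate the camera and height readings. A laser altimeter is worthwhile because a 1 m error at 30 m changes length by about 3%. Without one, use RTK positioning with a surveyed water level, or a scale at the animal's elevation. Choose the greatest height that gives about 0.5 cm per pixel, provided the animals do not react. Flying lower can worsen precision, because tilt and poor returns over water can make height error several times the laser's specification. Check your choice by floating the pole and comparing scatter across separate hovers at each height. Include the 30 cm section, since heads need more detail and may measure best from lower down.

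Next, tape the captives again and photograph each basking and floating on at least five separate flights. Have two people measure blind, following the midline for total length and using snout tip to rear of the cranial platform for the head. Total length is roughly seven times head length, but use a published equation for the species with matching landmarks. A few captives can check an equation but cannot establish one.

Test the pole on a real bank too. Lying along a 15 degree slope shortens it by 3.4%, while being 1 m above the assumed surface enlarges it by a similar amount. Use the range to the animal itself, and correct for steep slopes or exclude them. Flag raised heads and missing tail tips.

Set pass marks beforehand, such as bias under 3% and repeat CV under 5% for whole animals. If head estimates prove too noisy, report half metre size classes. Finally, run a pilot survey with boat and drone estimates of the same animals, flying before the boat disturbs them, so the old records can be linked to the new.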